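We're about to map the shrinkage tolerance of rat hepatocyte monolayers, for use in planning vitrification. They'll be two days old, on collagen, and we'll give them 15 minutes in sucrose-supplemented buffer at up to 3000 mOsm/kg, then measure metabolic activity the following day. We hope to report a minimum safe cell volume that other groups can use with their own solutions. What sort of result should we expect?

You intend to publish a property of the cells from their response to one probe. Any measurement of that kind contains a contribution from the probe, which stays hidden until somebody uses a different one.

Expect activity to decline as osmolality rises, though I can't predict where. If sucrose contributes damage beyond shrinkage, the decline will come early, your minimum volume will be too large, and other groups will work within needlessly tight bounds.

There is reason to wonder, because attached endothelial cells can tolerate NaCl better than sucrose at the same nominal osmolality. Even that varies between laboratories, and hepatocytes could show no difference or the reverse.

Find out by pairing every sucrose level with an NaCl level in the same buffer, at intervals of 500 mOsm/kg. Weigh the additions per kilogram of water, since strong sugar solutions contain much less than a kilogram per litre, and check them on an osmometer. Treat and wash both sets alike. Report both curves, and calculate the minimum volume from an osmolality that is safe on each.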